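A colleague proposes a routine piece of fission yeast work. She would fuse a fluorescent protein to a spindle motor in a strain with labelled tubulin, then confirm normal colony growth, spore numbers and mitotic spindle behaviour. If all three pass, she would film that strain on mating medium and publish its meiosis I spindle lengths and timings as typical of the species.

She risks publishing the tag's effects as normal meiosis. Fission yeast carrying Pkl1-3×GFP passes all three checks, yet lingers in meiosis I metaphase with a shortened spindle. Her fusion might or might not do likewise.

She should film roughly 20 tagged and 20 untagged zygotes on her mating medium, with identical tubulin labelling, and compare length and duration for assembly, metaphase and anaphase individually. If the strains differ, she can try another tag and repeat the test. She should publish tagged-cell values only for phases that match the control.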